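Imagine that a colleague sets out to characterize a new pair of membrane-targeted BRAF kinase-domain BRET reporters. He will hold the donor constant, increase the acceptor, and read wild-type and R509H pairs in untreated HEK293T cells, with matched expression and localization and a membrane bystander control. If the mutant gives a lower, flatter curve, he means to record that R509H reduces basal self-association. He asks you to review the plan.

Run the experiment as designed and interpret it as he proposes. Comparisons with R509H need more work when a weakened inhibitor response is offered as evidence that the response requires dimers. The mutation itself reduces the purified kinase domain's affinity for representative type I inhibitors, so in those experiments poorer binding can be mistaken for an effect of lost dimerization.

His cells are untreated. The quantity rising along his horizontal axis is acceptor protein, and no drug affinity can influence either curve. An inhibitor-binding assay would contribute nothing to his claim. The ordinary concerns for this design are expression, localization and chance encounters in the membrane, and he has covered each of them.

He should subtract the donor-only signal, plot net BRET against the acceptor-to-donor ratio, and compare both pairs with the bystander control, fitting saturation curves where the data reach a plateau. If the mutant lies closer to the bystander line than wild type does, he should record that R509H reduces basal self-association of the reporters.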